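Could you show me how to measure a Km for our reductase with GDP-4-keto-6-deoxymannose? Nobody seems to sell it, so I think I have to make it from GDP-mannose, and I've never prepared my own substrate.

Make it from GDP-mannose with GDP-mannose 4,6-dehydratase (E. coli Gmd is the usual choice), then remove that enzyme before doing kinetics, so that the substrate concentration is defined.

Try 2 mM GDP-mannose with about 0.5 mg/mL freshly purified Gmd and 50 µM NADP+ in 50 mM HEPES pH 7.5, at 25 to 30 °C for one to three hours. Check completion by HPLC at 254 nm, adding more enzyme if it stalls. Pass it through a rinsed 10 kDa filter in the cold. The product is unstable, so avoid heating or drying it, and use it that day or freeze single-use aliquots at −80 °C.

Measure its concentration by letting excess reductase and NADPH consume an aliquot and reading the total drop at 340 nm (6,220 per M per cm). Guanine absorbance would also count leftover GDP-mannose and breakdown products. Repeat this each day.

For the Km, hold NADPH at 150 to 200 µM, or use NADH if your enzyme prefers it, and try eight substrate concentrations from 5 to 500 µM in triplicate. Use little enough enzyme to measure the first 10% of reaction, and include blanks lacking reductase or substrate. Fit the Michaelis-Menten equation directly, then adjust the range to span about 0.2 to 5 times Km. If the Km is below about 10 µM, switch to NADPH fluorescence.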